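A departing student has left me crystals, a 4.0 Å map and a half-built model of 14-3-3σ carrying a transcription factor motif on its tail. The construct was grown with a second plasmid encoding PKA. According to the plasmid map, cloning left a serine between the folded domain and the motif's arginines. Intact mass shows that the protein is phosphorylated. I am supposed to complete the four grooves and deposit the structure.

That cloning serine bothers me. Read backwards, it resembles a PKA site, so it might be phosphorylated and occupy the groove in reverse. Nobody knows how often this happens, and neither the mass nor these blurred side chains can settle it. I will remove the peptides, recalculate maps, and follow each tether from its subunit's conserved C-terminal tryptophan, checking symmetry neighbors too. Counting residues to the phosphate tells me which serines are feasible. Each gets built both ways and refined identically, with ties reported as ambiguous. Remaking the linker without serine or threonine should show whether the density depends on it.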